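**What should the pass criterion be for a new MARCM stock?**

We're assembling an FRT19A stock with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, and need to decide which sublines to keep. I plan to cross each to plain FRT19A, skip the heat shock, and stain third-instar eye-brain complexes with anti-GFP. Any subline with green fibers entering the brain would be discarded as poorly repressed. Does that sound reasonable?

**Best answer**

That criterion could cost you good sublines. In this MARCM combination, anti-GFP labels Bolwig's nerve even though Gal80 is present, so one green bundle does not demonstrate a general loss of repression. Whether it also stains without heat shock is unsettled, so allow for either result.

Take several unshocked larvae of the full genotype per subline, use anti-GFP alone, and view the disc, stalk and lobe together. The nerve travels from near the mouth hooks over the disc and down the stalk, and it has no cell bodies in the disc. Then decide by the pattern.

- If only the nerve is green, the subline passes.
- If nothing is green, pass it once you have confirmed that the nerve is intact and that shocked siblings produce labeled clones.
- If scattered disc cells are green, suspect leaky FLP.
- If every photoreceptor is green, verify that the subline carries Gal80.

Expand the sublines that pass. In later experiments, leave the nerve out and score only axons that you can follow to GFP-positive cell bodies in the disc.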